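A tumour cell with little cytokeratin can lie unseen on a slide of stained blood. Directly labelled antibodies against this protein reveal cells that make plenty, but give too little light for most that make less. Brighter, two-layer staining recovers many of the cells that seemed absent.

A blank blot can be equally deceptive. UltraID, an enzyme that attaches biotin to nearby proteins, works within minutes in cell lines. Primary T cells may show nothing under that recipe, possibly because they divert biotin to their own enzymes, yet label with tenfold more over several hours.

The mechanisms differ, but each test was tuned on a favourable case and turns a difference of degree into an apparent yes or no. Consider a case from synthetic biology.

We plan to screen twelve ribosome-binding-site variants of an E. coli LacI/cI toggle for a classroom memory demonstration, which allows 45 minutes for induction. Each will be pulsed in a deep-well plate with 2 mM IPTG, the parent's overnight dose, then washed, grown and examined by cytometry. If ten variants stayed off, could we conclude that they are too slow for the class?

One inherited setting is sorting candidates into able and unable, although a candidate just below threshold looks the same as a hopeless one. The overnight parent is the equivalent of the bright tumour cell or the cell line, and the pulsed variants are the difficult targets. We might reject serviceable circuits, knowing only that they fail at 2 mM.

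The remedies transfer only partly. Brighter detection cannot reveal a switch that never flipped, and the timetable forbids longer exposure, which leaves dose.

A toggle's shortest recordable pulse depends on inducer concentration, and a fivefold increase can turn hours into about 30 minutes. Each variant needs its own measurement. Cross 2, 5, 10 and 20 mM with 15, 30, 45 and 60 minutes, plus overnight, and confirm normal growth. Wash twice and allow several doublings, including a pulsed construct without the feedback repressor, which should end up off. Call a variant too slow only if it still switches too few cells when extra IPTG stops helping or becomes toxic.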